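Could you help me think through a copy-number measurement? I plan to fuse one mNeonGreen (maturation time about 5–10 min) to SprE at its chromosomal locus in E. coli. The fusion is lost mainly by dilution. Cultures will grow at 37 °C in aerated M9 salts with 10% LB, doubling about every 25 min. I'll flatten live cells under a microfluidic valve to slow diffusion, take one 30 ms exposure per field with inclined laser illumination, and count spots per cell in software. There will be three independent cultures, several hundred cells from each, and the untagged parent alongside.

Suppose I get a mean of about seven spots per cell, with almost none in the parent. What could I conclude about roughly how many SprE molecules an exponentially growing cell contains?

Counting molecules as spots was developed largely with scarce, membrane-anchored or DNA-bound proteins in slowly growing bacteria. It relies on three properties of such material: tags mature well before growth dilutes them, molecules stay nearly still during the exposure, and spots rarely overlap. A cytoplasmic protein in rapidly dividing cells needs checking against each.

Fast growth means that some tags are always too young to fluoresce. At steady state, the mature fraction is the maturation rate divided by the sum of the maturation and dilution rates. Treating 5–10 min as a half-time, this gives 25/30 to 25/35, or roughly 70–85%. To hide even half the molecules, maturation would have to take as long as a doubling. That would be a real concern with a slow fluorophore, but it is unlikely for mNeonGreen in aerated culture. Rapid degradation would enlarge the dark fraction, but this fusion is lost mainly by dilution.

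Motion could also hide molecules, since a freely diffusing protein smears across much of a cell in 30 ms. Flattening addresses this by greatly slowing diffusion, and it also keeps the molecules near the focal plane. Compact spots without a diffuse haze would confirm that it has worked.

Overlap should be modest. Seven spots, each about 250 nm wide, spread over several square micrometres will occasionally merge, losing perhaps 10–20% as a rough estimate. The nearly empty parent shows that false spots add little.

The reasonable conclusion is that an exponentially growing cell contains on the order of ten SprE molecules under these conditions. The measurement should be reported as about seven detected fluorescent molecules per cell, or roughly eight to ten after allowing for maturation. Missed spots may put the true mean slightly higher, but SprE remains a protein present in very few copies.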